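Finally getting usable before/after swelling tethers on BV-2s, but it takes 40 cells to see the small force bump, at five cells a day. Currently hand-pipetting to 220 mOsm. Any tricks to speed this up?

The biggest gain is probably holding one tether through the solution change, if you currently pull separate ones before and after. That removes variation between pulls and catches the peak before membrane unfolding and volume regulation erode it. The number of cells scales with the square of noise over effect, so halving that ratio takes you from 40 to about ten.

To make that practical, replace hand-pipetting with gravity perfusion through a small channel, aiming for exchange in 10 to 20 seconds. Flow drags on the bead, so stop it for readings and check the zero with an untethered bead. Time the exchange once with dye. Record 30 seconds of stable plateau, switch, and follow for two to three minutes at fixed tether length.

Next, enlarge the effect. Going from 300 to 220 mOsm asks a round cell for at most about 25% more area, which surface folds may supply at nearly constant tension. This buffering varies and may not hold in BV-2s, so judge the shock by tether force, however swollen they look. Try 150 to 180 mOsm on five cells, stepping lower if the bump stays small and they remain intact. Back off if they bleb, since detachment from the cortex lowers tether force and can cancel your bump. If 220 matters biologically, use the stronger shock just to locate the peak, then fix that analysis window for the real series.

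For more cells per day, the limit is usually that each shock spends the whole dish. Seed six-channel slides or several small chambers so that a fresh one is always ready. Alternatively, puff hypotonic medium locally from a micropipette and move a few millimetres between cells, which is better if mounting samples is your slow step. Calibrate a few beads per session at the working height rather than every bead. BV-2s readily engulf beads, so keep them sparse and limit contact to a second or so.

If tethers won't survive the exchange, average two or three short pulls per cell before and after, at fixed times. Either way, interleave some isotonic switches, because a small bump could also be a flow artefact.

I'd try the stronger shocks tomorrow, since they need no new hardware, and set up the perfusion meanwhile.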